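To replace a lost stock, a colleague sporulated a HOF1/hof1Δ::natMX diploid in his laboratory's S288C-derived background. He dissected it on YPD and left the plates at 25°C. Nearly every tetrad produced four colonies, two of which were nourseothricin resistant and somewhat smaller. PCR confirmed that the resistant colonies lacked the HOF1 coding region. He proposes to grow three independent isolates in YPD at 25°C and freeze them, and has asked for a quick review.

His procedure is sound. Rich medium is a hazard for this deletion in W303, where spores die on YPD at 25°C and should be dissected and kept on synthetic complete medium. The warning sign is a run of tetrads with only two survivors, neither carrying the marker.

His strain has a different background, and its complete tetrads put the ratio of mutant to wild-type colonies near one. Recovery on YPD is already good, leaving no missing class for another medium to rescue. He should grow the three isolates as proposed and freeze them promptly.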